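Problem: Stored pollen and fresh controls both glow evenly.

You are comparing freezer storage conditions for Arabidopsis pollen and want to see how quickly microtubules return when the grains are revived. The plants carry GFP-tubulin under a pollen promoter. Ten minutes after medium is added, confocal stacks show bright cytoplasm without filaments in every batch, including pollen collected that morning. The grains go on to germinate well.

Likely cause: Tubulin fusions rarely reveal filaments in Arabidopsis grains. Using a pollen isoform with its native promoter and matching mutant does not cure this, nor does switching to EB1.

Remedy: Express the MAP4 microtubule-binding domain from LAT52, with mCherry at its N-terminus. Keep moderate expressers showing filaments in both hydrated grains and tubes. Their germination, growth and fertility should be normal, but verify this.

Check: Laboratories report mixed outcomes, so compare fresh marker pollen with wild type immunostained for β-tubulin, and discard lines with extra bundles before testing storage again.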